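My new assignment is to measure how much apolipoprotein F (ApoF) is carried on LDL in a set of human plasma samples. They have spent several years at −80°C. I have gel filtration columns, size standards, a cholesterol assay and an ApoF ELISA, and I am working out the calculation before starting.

Most of the ApoF I want will no longer be on LDL. Prolonged freezing releases it into a peak near 96 kDa, so LDL fractions alone would read far too low. I'll assay from before LDL through the fractions beyond albumin, total concentration times volume for each peak, and add the 96 kDa amount to the LDL amount. The apparently stable 470 kDa HDL-associated pool stays separate. Dividing my sum by the plasma volume loaded gives a reconstructed concentration. Evidence is limited, so I'll check that fresh plasma lacks the extra peak.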